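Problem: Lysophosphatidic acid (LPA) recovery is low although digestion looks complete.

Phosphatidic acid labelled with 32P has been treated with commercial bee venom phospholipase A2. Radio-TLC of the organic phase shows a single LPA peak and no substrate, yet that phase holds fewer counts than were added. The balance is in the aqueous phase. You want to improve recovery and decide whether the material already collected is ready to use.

Possible causes: LPA may have extracted poorly, or the enzyme preparation may have split it into inorganic phosphate and monoglyceride. The latter leaves an unlabelled lipid in your product, so a single peak does not demonstrate purity. The phosphatase thought responsible has not been isolated, and its contribution must be measured for each lot.

Diagnosis: Identify the aqueous radioactivity first by shaking that phase with butanol. LPA moves into the butanol, whereas phosphate stays behind. Treat an enzyme-free incubation identically, then calculate the dephosphorylated share as (sample phosphate counts − enzyme-free phosphate counts) / starting counts. Confirm by separating the organic extract in hexane/diethyl ether/acetic acid, about 60:40:1, with monoglyceride, diglyceride and fatty acid standards and primuline staining.

Remedy: If phosphate and monoglyceride are negligible, simply pool the extracts as LPA plus fatty acid. If they are present, further extraction cannot restore the destroyed LPA. Digest more briefly, add less enzyme or switch to a purer grade. Rescue existing material by preparative TLC, verify it by staining and determine its amount by phosphate assay.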